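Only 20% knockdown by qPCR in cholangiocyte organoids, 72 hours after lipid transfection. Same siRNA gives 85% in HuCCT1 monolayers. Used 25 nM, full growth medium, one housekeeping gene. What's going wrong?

Poor delivery is the likeliest cause. Your HuCCT1 result shows the siRNA works, but plain Matrigel traps lipid complexes and intact organoids take them up badly.

Dissociate to single cells or tiny clusters with TrypLE and transfect in suspension. Start with 50 nM siRNA and RNAiMAX, forming complexes in Opti-MEM, then add them to cells in antibiotic-free medium with 10 µM Y-27632. Spin at about 300 to 600 g for 30 to 60 minutes at 32 °C, incubate for four hours at 37 °C and re-embed. Full growth medium is usually fine once complexes have formed.

Timing comes next, since growing organoids can recover expression by 72 hours, so harvest at 48 hours too. Normalization is less likely to explain such a large gap, but add a second reference gene, such as RPLP0 or TBP, and check that your target's baseline Ct is below about 30.

To separate these, run a validated positive control siRNA and a non-targeting control in both intact and dissociated organoids. If the positive control works only after dissociation, delivery was the problem. If it works and yours doesn't, look at timing and whether the organoids express the targeted isoform.

Should both fail, electroporate, or transfect as a monolayer on collagen and re-embed the next day. If the organoids must stay intact and embedded, try Matrigel mixed 1:1 with packed 0.5% alginate microgels, which can let lipid complexes through. Knockdown in cholangiocytes is uncertain this way, so check with your positive control first. For phenotypes taking over five days, use inducible lentiviral shRNA or CRISPRi.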